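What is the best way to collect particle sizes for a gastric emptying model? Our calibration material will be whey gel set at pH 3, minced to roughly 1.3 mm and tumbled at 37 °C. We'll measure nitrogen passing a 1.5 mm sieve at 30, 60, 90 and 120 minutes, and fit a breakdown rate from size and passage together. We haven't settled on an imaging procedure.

Best answer: Your model uses size to decide what crosses a boundary, so the size must belong to whatever actually arrives there. When components travel attached to each other, measuring them separately makes the load seem finer than it is. A fitted model then absorbs the discrepancy into some other parameter.

Here that parameter is the breakdown rate. Dispersed fragments would predict excessive early passage, and a late rise caused by clumps coming apart could be fitted as protein digestion.

This gel is sticky. Unlike equally fine pH 5 mince, which passes completely, it can remain partly on the sieve through much of a gently tumbled digestion, probably because it clumps. Image the digesta as they are before doing anything to improve the picture.

Set up two tubes per replicate and time, one for the sieve and one for the camera. Empty the second gently into a wide dish and photograph it promptly, without dilution, staining, rinsing or brushing. Turn off automatic splitting of touching objects, and give the model the share of area in objects exceeding 1.5 mm. Afterwards, disperse the same material to obtain fragment sizes as a separate input. The paired procedure hasn't been validated, so try it on a small run, with pH 5 gel as a control for chance overlap.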